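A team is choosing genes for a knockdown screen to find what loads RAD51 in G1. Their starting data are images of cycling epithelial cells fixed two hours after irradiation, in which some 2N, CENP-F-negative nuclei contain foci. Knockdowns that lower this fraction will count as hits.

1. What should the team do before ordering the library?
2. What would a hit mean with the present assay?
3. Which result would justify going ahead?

**Answer 1.** Repeat the assay alongside cultures in which division is blocked from before irradiation until fixation. Give irradiated and sham wells either vehicle or nocodazole, beginning an hour ahead. Try 50 ng/mL, checking that shams collect mitoses but show no anaphases or telophases. Use continuous EdU to remove S cells, and reject mitotic and 4N cells. Count roughly 200 G1 nuclei per group in each of three runs, and subtract the corresponding sham fractions.

**Answer 2.** It would be ambiguous. Each cell that is damaged in G2 or mitosis and then divides adds two damaged nuclei to the G1 gate, and brief EdU labeling misses both. A knockdown that merely slows division could therefore score as a RAD51 loading factor.

**Answer 3.** The screen is justified if an induced G1 signal remains under the block, and that remaining signal should become its readout. If it disappears while S/G2 cells still make foci, the screen would probably be measuring passage of damaged cells through mitosis, so the order should wait.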